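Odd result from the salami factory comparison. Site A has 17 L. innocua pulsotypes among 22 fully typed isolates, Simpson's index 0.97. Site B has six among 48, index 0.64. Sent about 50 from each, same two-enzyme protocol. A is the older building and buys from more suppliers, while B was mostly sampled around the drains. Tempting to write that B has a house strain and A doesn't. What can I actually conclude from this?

You can say that B's sampled isolates are dominated by one or a few types, but not that A lacks a house strain. Only 22 of about 50 from A were fully typed, against 48 from B, and the missing ones could be that strain. Some L. innocua clones give good AscI patterns but none with ApaI, so if you used that pair, requiring both profiles could remove a resident and inflate diversity. If 28 missing isolates were all one additional type, A's index would fall to about 0.69, much like B's.

Ask the lab what happened to them, and for the single-enzyme results and gel images. If ApaI failures follow an AscI type across runs, recalculate both sites on AscI alone and sequence a few, since shared failure doesn't prove identity. Keep them as "ApaI non-typeable" if a fresh plug again cuts only with AscI while an ApaI control works. If they were failed runs or scattered plug failures, repeat them. If they didn't grow or weren't L. innocua, A's diversity may be real.

Even then, sampling mostly drains could explain B's low diversity, because connected drains can yield the same strain repeatedly. Compare similar locations, counting each type once per sample. A house strain also needs to recur over months, despite cleaning, so check the dates. Two sites can't establish an effect of building age or suppliers.

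For now, I'd write: "Diversity was lower among typed isolates at B, but incomplete typing at A and different sampling prevent a comparison of persistence."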